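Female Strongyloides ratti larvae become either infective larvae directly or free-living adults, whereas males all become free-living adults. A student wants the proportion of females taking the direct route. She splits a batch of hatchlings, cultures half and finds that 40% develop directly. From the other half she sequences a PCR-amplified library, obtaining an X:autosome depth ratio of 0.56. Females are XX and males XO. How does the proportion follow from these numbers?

The proportion is 0.40/(1 − m), so everything depends on the male fraction, m.

If larvae contribute equal DNA, the pool holds 2 − m copies of the X for every two copies of an autosome. Depth, however, reflects both copy number and how efficiently fragments become reads. Writing b for the X's relative efficiency gives R = b(1 − m/2), and therefore m = 2(1 − R/b).

The familiar formula silently sets b to 1. But PCR can disfavour very AT-rich fragments, and this X is about 20% GC against 22% for the autosomes. That small gap is thought to explain why b can fall to around 0.7.

Setting m to zero gives R = b, which shows how to measure it. She should sequence replicate known-female libraries with identical input, polymerase, cycling, platform and mapping filters. The evidence is limited and varies among labs, so this check matters.

With b = 1, she would infer 88% males, and an impossible 333% of females developing directly. If her controls give 0.70, males make up 40%, and two-thirds of females develop directly.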